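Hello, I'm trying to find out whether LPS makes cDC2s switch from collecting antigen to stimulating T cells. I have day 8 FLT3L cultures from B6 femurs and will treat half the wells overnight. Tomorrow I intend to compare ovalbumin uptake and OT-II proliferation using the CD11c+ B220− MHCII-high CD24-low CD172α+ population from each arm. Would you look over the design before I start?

Your two arms will contain different cells. Without LPS, half of that population may be CD115+ CX3CR1+ precursors of the DC lineage, which are good at capture and poor at priming. LPS depletes them and increases mature cDC2s. Losing precursors could by itself produce your predicted switch.

Add both markers and CD83, and handle the cells cold, as CD115 is unstable. Use fluorescence-minus-one controls to identify CD115− CX3CR1− cDC2s within your existing live gate. Compare mature CD83+ cells across arms, then do the same for immature CD83− cells. Keep double positives as a reference.

Read uptake by subset after an hour with fluorescent ovalbumin at 37°C and 4°C. Pulse other wells with 100 µg/mL ovalbumin for 30 minutes, wash, and sort. Titrate each fraction onto 25,000 naive OT-II cells, checking presenter survival and reading proliferation after three to five days.

Show all three subset frequencies in each arm, especially as my estimate reflects just one laboratory's experience. You can then distinguish changes in composition from changes within a subset.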